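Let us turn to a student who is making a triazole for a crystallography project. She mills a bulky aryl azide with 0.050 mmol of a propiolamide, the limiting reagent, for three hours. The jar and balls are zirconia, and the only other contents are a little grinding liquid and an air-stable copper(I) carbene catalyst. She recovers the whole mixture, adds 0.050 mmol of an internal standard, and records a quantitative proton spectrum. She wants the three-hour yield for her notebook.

You may remember that a short milling run can be misleading when the catalyst is copper mesh. There, active Cu(I) has to come from a metal surface, and hindered partners may need sodium ascorbate and six to eight hours before you see what the mesh can do.

Now look at what is in her jar. Her copper went in as a stable Cu(I) complex, and there is no metal surface to activate. She is also asking only what this particular run produced. She can go straight to the ordinary calculation.

She chooses a well-resolved product signal, such as the triazole proton, and a clean signal from the standard. She divides each integral by the number of protons it represents. The ratio of product to standard, multiplied by the amount of standard, gives the amount of triazole. Dividing by the starting amount of alkyne gives the yield. Because she used equal amounts of standard and alkyne, that ratio times one hundred is her percentage. She records it as the NMR yield at three hours.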